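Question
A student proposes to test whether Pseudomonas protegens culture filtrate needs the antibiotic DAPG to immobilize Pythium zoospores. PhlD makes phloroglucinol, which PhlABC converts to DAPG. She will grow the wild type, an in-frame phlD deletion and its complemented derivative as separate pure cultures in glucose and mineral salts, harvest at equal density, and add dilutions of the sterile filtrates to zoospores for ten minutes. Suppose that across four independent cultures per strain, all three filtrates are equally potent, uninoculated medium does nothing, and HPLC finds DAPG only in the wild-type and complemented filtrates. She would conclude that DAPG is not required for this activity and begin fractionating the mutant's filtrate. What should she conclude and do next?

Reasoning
Could equal potency be hiding a real need for DAPG? A saturated assay can conceal a contribution, but she is comparing dilutions, and even saturation would not explain away full activity in a filtrate without DAPG. Traces below HPLC detection do not help either, since a hundredfold fall in the responsible compound should shift the dilution curve about a hundredfold.

I wonder about the mutant making DAPG from borrowed phloroglucinol, since PhlABC remains. But these are separate cultures in defined medium, the filtrates contain no cells, and HPLC confirms the absence. I also know that phloroglucinol regulates pyoluteorin production in this species, so the deletion may alter more than one metabolite. That would complicate a loss of activity. Here, a replacement toxin would have to match the original potency by coincidence, and DAPG would still be dispensable.

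So the conclusion holds, but is there something worth fractionating? Pseudomonads oxidize glucose to gluconic acid, and consuming ammonium releases further protons. Glucose at 10 g/L is about 55 mM, so even partial conversion could overwhelm 20 mM phosphate. All three strains would acidify alike, uninoculated medium would stay neutral, and wall-less zoospores could stop within minutes. Dilution in unbuffered water would remove that acidity only slowly. I don't know her recipe, and a well-buffered, low-glucose medium would escape this, but none of her controls excludes it.

The other strong candidate is orfamide, a lipopeptide surfactant that I know this species makes. Such compounds disable zoospores quickly and do not need PhlD. Fractionation would find that readily, whereas chasing acidity through columns could waste weeks, and a pH reading takes a minute.

I am confident she can conclude that DAPG is not required for immobilization by these filtrates under these conditions. She should read the pH of the active dilutions and, if they are acidic, retest after neutralizing to the pH of fresh medium. If they are already neutral or the activity survives, as I think more likely, she should go straight on to fractionate the mutant's filtrate.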